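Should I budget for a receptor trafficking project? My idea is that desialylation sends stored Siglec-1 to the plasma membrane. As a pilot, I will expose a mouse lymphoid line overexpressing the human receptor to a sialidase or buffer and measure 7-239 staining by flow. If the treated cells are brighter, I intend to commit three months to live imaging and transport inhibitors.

Expect brighter cells even without trafficking, because surface sialic acids hinder 7-239 on this line. Occupation of the ligand site is the leading explanation, ahead of effects on charge, clustering or the receptor's own glycans.

Stain separate aliquots of both conditions with clone 7D2 as your reference. It rises only slightly after sialidase, through either better access or a little more receptor, and delivery of extra receptor cannot explain a larger jump with 7-239. Hold back the three months unless 7D2 also climbs substantially and surface biotinylation with immunoblotting confirms the gain.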